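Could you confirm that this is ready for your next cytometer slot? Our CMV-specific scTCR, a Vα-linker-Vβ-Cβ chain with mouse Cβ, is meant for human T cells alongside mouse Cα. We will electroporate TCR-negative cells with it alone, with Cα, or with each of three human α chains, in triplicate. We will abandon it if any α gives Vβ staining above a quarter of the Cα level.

Not yet. The decision rests on wells where two molecules have nobody else to bind. Such wells reveal whether an association is possible, but exaggerate how much forms in a crowd. Your α chains would normally be claimed by β, and your scTCR by Cα. Without either, almost any α rescues surface expression, sometimes to half the Cα level, so a sound construct could fail your rule.

Keep those wells, but add α plus a full-length, nonparental β from a different Vβ family. Also add α plus Cα, with and without β, and read these by multimer, because Vβ cannot distinguish right from wrong assembly once Cα is there. Include the parental α in your panel.

Run everything again with an scTCR silenced by a CDR3α point mutation, after checking that with Cα it keeps surface expression and loses multimer binding. The original can bind just by borrowing another chain's Cα, whereas the silenced one regains binding only if parental Vα replaces its own.

Drop the one-quarter threshold, since no cutoff is established. Base rejection on the mispairing and restored binding that remain under competition, judged against replicate variation.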